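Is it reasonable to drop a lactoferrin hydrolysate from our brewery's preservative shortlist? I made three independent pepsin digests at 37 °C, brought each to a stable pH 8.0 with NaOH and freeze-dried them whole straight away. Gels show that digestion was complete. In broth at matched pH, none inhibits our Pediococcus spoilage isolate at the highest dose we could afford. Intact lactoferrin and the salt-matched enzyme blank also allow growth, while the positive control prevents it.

Yes, dropping it is reasonable. A weak result can mislead when pepsin has been inactivated by heating, because a crude lactoferrin digest can lose much of its activity during that step. Your digests went from 37 °C to pH 8.0 and then into the freeze-dryer. They never had a heat treatment, so there is no such loss to recover.

Read the assay as you normally would. The gels show that the enzyme worked, the positive control shows that you can detect inhibition, and three separate preparations make a single bad batch an unlikely explanation. These hydrolysates vary greatly in activity between species, so a poor result against your isolate is quite plausible.

Record the minimum inhibitory concentration as greater than your highest tested dose, expressed as starting protein. Include the strain, medium, endpoint and preparation details, and limit the conclusion to those conditions. Then remove this hydrolysate from the shortlist and move on to your next candidate.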